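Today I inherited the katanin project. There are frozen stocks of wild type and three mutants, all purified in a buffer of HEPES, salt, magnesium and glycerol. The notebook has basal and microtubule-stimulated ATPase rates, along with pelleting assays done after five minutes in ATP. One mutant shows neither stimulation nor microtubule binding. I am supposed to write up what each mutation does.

These stocks were made without nucleotide, which can make an AAA-ATPase mutant look defective or deceptively normal. I cannot count on five minutes in ATP to reverse that.

I will split cells for all four proteins before lysis and purify with and without 1 mM ADP in every buffer. Then I will repeat the assays at equal final ADP, against wild type prepared the same way. Defects that persist are more convincing, and I will report both outcomes regardless. The evidence comes from just one enzyme, so this also tests whether katanin is susceptible.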